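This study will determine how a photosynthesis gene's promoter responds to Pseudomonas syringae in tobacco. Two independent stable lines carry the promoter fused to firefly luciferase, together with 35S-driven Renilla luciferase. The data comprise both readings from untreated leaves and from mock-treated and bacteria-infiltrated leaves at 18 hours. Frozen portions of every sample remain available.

We will validate Renilla before using any firefly/Renilla ratio. Infection can leave 35S output lower, unchanged or higher, and unexplained differences between laboratories make a local check necessary.

Using the same 18-hour samples, we will normalise each reporter's transcript and activity to references demonstrated to withstand infection. For each line, Renilla retention will equal its infected level divided by its mock level. If retention departs from one, we will report firefly against the validated references instead. A fall in both reporters will not be taken as evidence of promoter-specific repression.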